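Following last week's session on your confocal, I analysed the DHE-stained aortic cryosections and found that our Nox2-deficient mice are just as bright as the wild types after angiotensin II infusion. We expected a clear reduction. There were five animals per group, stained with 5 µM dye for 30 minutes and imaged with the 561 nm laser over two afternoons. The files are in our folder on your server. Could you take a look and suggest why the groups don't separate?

My best bet is that the images mostly report oxidation unrelated to Nox2, though I can't open your server folder from here and am going on your description. At 561 nm you mainly detect ethidium, the nonspecific DHE product, and the superoxide-specific 2-hydroxyethidium overlaps it too much to separate reliably.

I'd check these in order:

- Nonspecific signal may dominate. Pretreat adjacent sections with PEG-SOD (about 250 to 500 U/mL for 30 minutes) and include saline-infused wild types. If PEG-SOD changes little, or angiotensin II gives no increase, the assay can't test your hypothesis.
- Imaging may hide a difference. Check for saturated nuclei and changed settings, and plot each animal by afternoon. Next time, stain both genotypes together with fresh dye and image after a fixed delay.
- The analysis may dilute it. Measure nuclear intensity, exclude elastin using an unstained section, and score the layers separately, since Nox2 is mainly endothelial and adventitial.
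- The result may be real, because medial smooth muscle can generate superoxide through Nox1 and mitochondria. Consider this once the controls work and genotypes are confirmed.

Start by reanalysing the existing files, then run the PEG-SOD control. For a firm answer, measure 2-hydroxyethidium by HPLC in fresh aortic rings, as frozen sections preserve enzyme regulation poorly.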